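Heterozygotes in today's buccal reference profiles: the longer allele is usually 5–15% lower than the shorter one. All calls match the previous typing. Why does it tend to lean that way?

Shorter alleles amplify slightly more efficiently, and what you're seeing is normal. A longer allele that is 5 to 15% lower gives a peak height ratio of 85 to 95%, comfortably above the 60 to 70% at which laboratories usually start reviewing reference profiles.

The two alleles share primers and compete in the same reaction, but the shorter one is a little more likely to be copied completely in each cycle. That advantage compounds, so a difference in yield of just 0.4% per cycle becomes roughly 10% after 28 cycles.

A few other effects push the same way. Longer alleles generally stutter more, which moves more of their product out of the main peak. Any fragmentation of the buccal DNA leaves slightly fewer intact copies of the longer target. Longer fragments also tend to give slightly broader, lower peaks in the capillary. You'll therefore usually see the lean most clearly when the alleles are many repeats apart. When they differ by just one repeat, the longer allele's stutter lands on the shorter allele and adds to its height.

It is only a tendency because random sampling of template molecules and variation in the early cycles can favour either allele. An occasional heterozygote leaning the other way is expected, particularly at lower input.

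With this balance and concordant calls, there's nothing to correct or rerun, and you can report the profiles as usual. I'd only look closer at a future sample if a locus fell below your validated ratio, or if heights dropped steeply with size across the whole profile, which would suggest degradation or inhibition.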